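Tiny stained balloons cling to the pollen of some grapevines. They are probably expelled cytoplasm, but a particle counter accepts them as extra viable grains. A variety can thus appear to have better pollen simply because it carries more blobs.

Under the electron microscope, two separate geminivirus shells lying together resemble the fused twin particle that this plant virus normally builds. Unless the seam is examined, a defective mutant gets credit for correct assembly. Each method accepts a resemblance as an identification.

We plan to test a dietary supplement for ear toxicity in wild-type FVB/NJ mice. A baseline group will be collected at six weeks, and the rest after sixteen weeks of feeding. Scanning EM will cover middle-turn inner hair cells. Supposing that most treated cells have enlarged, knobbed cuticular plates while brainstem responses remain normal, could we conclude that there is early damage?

That conclusion would also rest on appearance, with the contents untested.

- The intended object is a viable grain, a fused particle or, here, an injured plate.
- The mimic is a blob, a loose pair or a normal older plate.
- The overestimate is of viability, assembly or toxicity.

The third mimic has to be learned from observation. Untreated FVB/NJ plates can enlarge and develop a small knob by about four months, with hearing preserved. Nobody knows why, and the evidence is from a single colony. These mice will be about five months old, so a harmless supplement could be condemned.

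Pollen blobs can often be filtered by size, but no such cutoff is established here. Collect untreated littermates at twenty-two weeks, and define normal from the same cochlear region. Examine doubtful bulges by transmission EM in radial sections. Attribute injury to the supplement only if abnormalities, such as discontinuous or displaced plates, exceed those in the littermates.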